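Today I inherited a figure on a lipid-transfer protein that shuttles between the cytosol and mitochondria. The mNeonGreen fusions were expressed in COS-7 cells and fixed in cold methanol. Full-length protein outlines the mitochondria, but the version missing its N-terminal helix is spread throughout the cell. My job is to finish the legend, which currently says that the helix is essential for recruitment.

I cannot write "essential" yet. Methanol can erase real targeting, just as loss of cytosol can flatter a weak binder. This varies between proteins and reports conflict, so I will compare both fusions before and after fixation.

The deciding measurement must come from living cells at similar, near-endogenous expression. I will mask mitochondria using a separate marker, subtract background, divide summed mitochondrial mNeonGreen by its whole-cell sum, and compare with full length. Meanwhile, my legend will say that the deletion looks dispersed after fixation and the helix's role remains unresolved.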